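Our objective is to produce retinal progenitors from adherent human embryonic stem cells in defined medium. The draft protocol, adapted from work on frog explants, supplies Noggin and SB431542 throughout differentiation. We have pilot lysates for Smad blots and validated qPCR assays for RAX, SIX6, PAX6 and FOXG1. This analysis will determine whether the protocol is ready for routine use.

Reduced Smad phosphorylation does not predict the same fate in every system. Blocking BMP and Activin/Nodal favors retina in frog caps, where truncated BMP receptor alone can suppress both, yet can repress eye-field genes in adherent human cultures.

We will therefore compare Noggin alone against Noggin with continuous or four-day SB431542, since even brief exposure may hurt. We will blot phospho-Smad1/5/8 and phospho-Smad2 across Noggin doses, calling only Smad2-sparing doses, if any, selective. Evidence is limited and inconsistent between labs, so eye-field expression and retina formation in our line will decide the protocol.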